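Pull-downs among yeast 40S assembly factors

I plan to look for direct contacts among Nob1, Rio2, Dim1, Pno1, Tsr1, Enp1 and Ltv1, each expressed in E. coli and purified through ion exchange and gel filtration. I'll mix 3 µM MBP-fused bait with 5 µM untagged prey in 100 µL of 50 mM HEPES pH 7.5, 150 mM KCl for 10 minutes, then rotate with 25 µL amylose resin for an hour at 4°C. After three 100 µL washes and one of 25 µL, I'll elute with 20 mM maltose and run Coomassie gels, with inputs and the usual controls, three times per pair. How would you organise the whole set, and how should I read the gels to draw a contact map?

Seven proteins give 21 pairs, or 42 pull-downs with each protein serving as both bait and prey, so three repeats make 126 plus controls. Organise them by prey, testing each against the other six baits on the same day, and include each bait alone to identify its breakdown products.

A prey could stick to MBP or amylose, but your usual controls should cover this with MBP alone plus that prey on resin. Such sticking would appear there too, so it won't be mistaken for a contact.

Run input, final wash and eluate side by side. Each reaction contains 300 pmol of bait, so even 10% occupancy gives roughly 1.5 µg of a 50 kDa prey, readily visible with Coomassie. Look for prey that is faint or absent in the last wash and reappears with the bait in maltose. Compare band intensities after dividing by molecular mass, and adjust the gel percentage where bait and prey run close together.

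Because the proteins are purified, reproducible retention supports direct binding. A blank lane means only that no contact was detected, since weak complexes can wash away and MBP can obstruct a binding site.

Score a pair as positive when prey elutes clearly above its MBP control in all three repeats. Draw solid lines for pairs positive in both orientations, arrows from bait to prey for those positive in only one, and leave the rest unconnected.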